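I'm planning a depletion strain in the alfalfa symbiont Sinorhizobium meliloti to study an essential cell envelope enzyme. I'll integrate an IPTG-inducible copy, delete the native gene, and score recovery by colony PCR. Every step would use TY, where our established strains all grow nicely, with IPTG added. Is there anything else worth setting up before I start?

Pour a second medium too, such as a defined one your parent strain grows on. In Caulobacter, strains with engineered expression of the envelope enzyme OpgH can be unrecoverable in complex PYE yet obtainable in minimal M2G, although they grow in PYE once made. Healthy established cultures therefore don't prove that a medium permits construction. For your species this is only a risk, but extra plates cost less than weeks of retries. Divide the construction between both media with identical IPTG and selection, and genotype about 24 colonies from each. Keep TY if it gives the expected yield, and switch if the alternative reproducibly does better.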